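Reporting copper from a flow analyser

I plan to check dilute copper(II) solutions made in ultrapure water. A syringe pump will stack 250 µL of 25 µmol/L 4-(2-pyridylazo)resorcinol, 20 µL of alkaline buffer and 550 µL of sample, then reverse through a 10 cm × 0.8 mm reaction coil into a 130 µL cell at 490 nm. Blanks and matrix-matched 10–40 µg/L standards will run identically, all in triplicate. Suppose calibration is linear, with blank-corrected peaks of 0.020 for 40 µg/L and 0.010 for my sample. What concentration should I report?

The coil deserves a look, because it holds only about 50 µL against an 820 µL stack. The zones will overlap only partly, and the time in the coil will be short. But PAR binds free copper(II) rapidly in alkaline solution, and mixing also occurs during aspiration and flow reversal. More importantly, a flow method needs only reproducible colour development. To bias your result, the sample would have to react to a different extent from the standards, which is unlikely with the same matrix and pump sequence. Your signal is also reasonable: 40 µg/L is about 0.63 µmol/L, which would give roughly 0.02 to 0.04 absorbance if fully complexed in a 1 cm path. The reagent starts at about forty times that concentration, and the linear calibration shows that it is not running out.

The chemistry also relies on copper being freely available, on other PAR-reactive metals being scarce, and on the small buffer plug controlling the pH. Natural waters or acid digests can break those assumptions through organic ligands, zinc, iron or excess acid. Copper solutions in ultrapure water satisfy them well. PAR's own absorbance and refractive effects at the zone boundaries will contribute to the raw peak, but they should be the same in your matched blank. They would have to differ by about 0.001 to shift the answer by 10%, and there is no evident reason for a systematic difference of that size.

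Report about 20 µg/L copper, or 0.31 µmol/L, from 40 × 0.010/0.020, assuming the fitted blank-corrected line passes through zero. This lies within your calibrated range and needs no correction for dilution or incomplete reaction, since the standards underwent both. Quote two significant figures with the uncertainty from your calibration and triplicates, bearing in mind that each 0.001 absorbance corresponds to 2 µg/L.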